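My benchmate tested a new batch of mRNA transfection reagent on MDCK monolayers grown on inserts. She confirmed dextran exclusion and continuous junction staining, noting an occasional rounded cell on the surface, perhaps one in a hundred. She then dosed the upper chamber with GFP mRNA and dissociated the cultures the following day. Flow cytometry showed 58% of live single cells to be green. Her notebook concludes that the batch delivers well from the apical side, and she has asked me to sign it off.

Compare the positive fraction with the fraction of cells lying on the sheet: here, 58% against about 1%. Unpolarized cells on top of a sealed monolayer can mislead when positives are so rare that those few cells might account for them. Even if every rounded cell in her cultures were green, they would contribute only about one percentage point. Classifying each positive by confocal height would therefore leave her conclusion unchanged. Flow cytometry with the usual untreated gate and replicate inserts is appropriate, and I am happy to sign.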